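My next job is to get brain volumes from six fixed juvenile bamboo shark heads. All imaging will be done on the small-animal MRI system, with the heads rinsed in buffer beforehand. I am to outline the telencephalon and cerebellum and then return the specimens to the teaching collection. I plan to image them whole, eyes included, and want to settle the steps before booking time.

Shark heads with intact eyes bring one thing to mind. When fish heads are stained in Lugol's iodine for micro-CT, the lenses stain intensely and can put artefacts into the images. Support for that is only anecdotal, though bamboo sharks are one of the two fish involved, along with goldfish.

For such a job, if the eyes were expendable, I would lift out the lenses before staining and leave the eye cups. With specimens I had to preserve, I would first scan a stained spare, remove its lenses and immediately repeat the same scan to see whether my region changed.

These heads are going only into an MRI scanner. There is no iodine for the lenses to take up and no X-ray beam for them to disturb. I have no reason to cut the eyes or use up a spare, so the ordinary workflow applies.

1. I will record each animal's size and fixation history and inspect the head for damage.
2. I will give every head the same buffer rinse, because leftover fixative affects the MRI signal.
3. I will secure each one in a tube of the facility's usual imaging fluid and clear trapped air from the mouth, gills and nasal sacs.
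4. I will run a short scan of the first head to confirm that the whole brain is covered and its boundaries are visible.
5. I will acquire all six with the same sequence and voxel size.
6. I will outline both regions using consistent landmarks and multiply each voxel count by the volume of one voxel.
7. I will put the heads back in their storage fluid for the collection.

I am booking the time and imaging all six with their eyes intact.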